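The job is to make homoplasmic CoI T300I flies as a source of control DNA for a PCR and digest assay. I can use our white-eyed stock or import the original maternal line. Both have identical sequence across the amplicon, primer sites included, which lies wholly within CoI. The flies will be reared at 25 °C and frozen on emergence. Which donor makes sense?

Primer mismatch would be the usual fear, but the two stocks are identical there.

I would be putting a known mutation among different neighbouring genes, where an otherwise harmless variant can change its effect. That is likely here. T300I kills at 29 °C with CoIII leucine 109, and our stock probably has the rescuing proline, so a survival experiment would need a matched donor.

But rescue leaves the CoI mutation in the DNA, and my assay reads nothing outside that gene. Sick and healthy mutants will give the same bands.

I'll use the white-eyed stock, select the mutant, confirm the target change and homoplasmy, and extract the DNA. Importing flies would add nothing to this control.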